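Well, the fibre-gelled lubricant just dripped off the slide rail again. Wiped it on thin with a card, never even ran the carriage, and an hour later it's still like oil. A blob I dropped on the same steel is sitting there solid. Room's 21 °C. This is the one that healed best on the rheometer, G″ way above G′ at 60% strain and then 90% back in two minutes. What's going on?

Most likely the card destroyed the fibre network, because wiping is far harsher than your rheometer test. G″ above G′ shows that the gel is flowing, but much of the network can still be intact. Moving at 10 cm/s over a 50 µm film gives about 2,000 s⁻¹, while 60% oscillatory strain only rocks the structure back and forth. That can loosen junctions that readily rejoin, whereas a wipe can break and align the fibres, which may not rebuild without heating. The solid blob largely clears the steel and the room temperature.

The other candidate is the thinness itself. Residual oil or cleaner on the rail, or moisture from the air, can upset a film while barely affecting a blob.

To separate them, work some gel hard with the card on clean glass, scrape it into a heap and leave it an hour beside an untouched blob. If the heap stays runny, it's shear, and if heating to dissolve it and cooling restores the gel, the gelator is intact. Also melt a thin film onto degreased steel and let it cool undisturbed. If that holds, thinness alone is fine. If both hold, degrease the rail and retry.

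For shear damage, rescreen your candidates, including the runners-up. Measure G′ at about 0.1% strain and 1 Hz, break separate fresh samples at 100% and about 700% for ten minutes, then follow recovery for an hour. Even 700% may be gentler than your card, so test the best again with steady shear at 1,000 s⁻¹ for 30 seconds. Use a small gap, check that the sample stays in and isn't slipping, and repeat for several cycles, comparing each with the original G′. Rank by recovered yield stress after the harshest test, since percentage recovery can flatter a weak gel. A 100 µm film needs only about 1 Pa to hang on a vertical face, so aim comfortably above that.

More gelator or faster cooling to give finer fibres may help. Applying it molten could stop the initial dripping, but the carriage will shear it again on the first pass. If none of the candidates recovers, try roughly 5 to 8% organoclay in the same oil, or use an NLGI 2 lithium grease to get the rail running.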